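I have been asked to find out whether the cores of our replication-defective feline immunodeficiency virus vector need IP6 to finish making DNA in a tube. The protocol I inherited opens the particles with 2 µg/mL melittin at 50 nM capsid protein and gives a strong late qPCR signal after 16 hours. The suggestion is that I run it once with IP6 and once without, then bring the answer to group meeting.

What would I conclude if the tubes matched? I could not say that the capsid holds together unaided. A strong signal shows that nucleotides get in, and that can take less melittin than exposing a need for IP6. HIV-1 at this input can make late DNA without IP6 below roughly 2.5 µg/mL, perhaps because remaining membrane supports the core. That evidence is slim and concerns another virus, so I need my own curve.

I will take 10 µg/mL as my first guess and bracket it with 1, 2.5, 5 and 20, holding particles and buffer constant. Every dose gets tubes with and without 40 µM IP6, alongside controls missing melittin or dNTPs. I will measure early and late DNA, then plot late copies with IP6 divided by late copies without. Any denominator at background makes that ratio a lower bound.

I want a dose on the high plateau where supplemented synthesis is still strong. If more melittin lowers only the unsupplemented signal, the inherited dose was too gentle. Only if dNTP-dependent late DNA persists throughout will I consider that this capsid needs little added IP6.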